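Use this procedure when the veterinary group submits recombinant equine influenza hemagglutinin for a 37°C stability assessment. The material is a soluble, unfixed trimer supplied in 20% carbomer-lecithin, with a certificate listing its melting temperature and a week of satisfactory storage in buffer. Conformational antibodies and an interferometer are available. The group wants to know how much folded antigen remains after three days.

The important detail is the carbomer-lecithin, which the certificate does not address. It can take thermostable, unfixed HIV Env to undetectable binding in three days, whereas saponin complexes preserve roughly half for a week. Hemagglutinin may differ, so test it while allowing for total loss.

1. Withdraw material at 0, 2, 6, 12, 24, 48 and 72 hours, since an empty endpoint cannot show when decay occurred.
2. Calculate 100 × response / untreated starting response separately for trimer-specific and monomer-compatible antibodies, within the linear range. Env loses apex and receptor-site signals together, so neither type is a safe reference.
3. Run native gels, because protein can degrade without showing open forms.
4. If loss is rapid, try saponin or fix 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature. Quench with 50 mM glycine, pH 7.5, remove open forms by antibody affinity, and repurify by size exclusion. Titrate the fixative, since it can damage epitopes.
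5. Retest fixed and unfixed material together, because melting temperature cannot predict survival in adjuvant.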